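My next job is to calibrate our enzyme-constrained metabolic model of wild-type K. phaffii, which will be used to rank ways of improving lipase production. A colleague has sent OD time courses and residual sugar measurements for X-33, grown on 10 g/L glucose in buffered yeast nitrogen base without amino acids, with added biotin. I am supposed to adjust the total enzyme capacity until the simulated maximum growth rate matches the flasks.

Before tuning anything, I need to know what limited those flasks. X-33 passes as wild type because it grows on dropout plates, but its His4 has glycine in place of cysteine 557, and it grows slowly unless given histidine. I could end up encoding one weak enzyme as a shortage of all enzymes, distorting the lipase rankings.

The best calibration data would come from Y-11430 (CBS7435), since it also lacks the 70-plus other mutations that GS115 passed to X-33. I'll ask for that first.

The fallback is a fresh X-33 run with L-histidine present from the preculture onward. This much glucose gives about 5 g/L dry biomass, which at 10–15 mg/g requires 50–75 mg/L. I'll request replicates at 0, 75 and 150 mg/L, sampled every hour, and regress ln(OD) on time over the exponential phase. If the two supplemented slopes agree, I have my target. If they don't, we go higher.

For that fit, I must allow histidine uptake in the model, capped at measured consumption or biomass demand, and label the calibration as supplemented X-33.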